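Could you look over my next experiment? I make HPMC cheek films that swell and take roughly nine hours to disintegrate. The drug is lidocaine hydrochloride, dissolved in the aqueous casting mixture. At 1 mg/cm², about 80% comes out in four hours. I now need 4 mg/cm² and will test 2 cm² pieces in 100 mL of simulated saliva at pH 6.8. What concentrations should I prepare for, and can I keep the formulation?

Keep the formulation, and start by assuming that released mass will rise roughly in proportion to loading.

Higher loading can reduce the mass released when amorphous nanoparticles of a poorly soluble drug sit in a persistent gel, probably because they supersaturate it and the drug precipitates. Your drug is a freely soluble salt added in solution, so that cause is absent. The long disintegration time is no reason to replace HPMC.

1. Assay several pieces to establish the actual payload.
2. Calculate concentration as payload × area × fraction released ÷ volume. With nominal values, 4 × 2 × 0.8 ÷ 100 gives 0.064 mg/mL, or 64 µg/mL, at four hours. Complete release would give 80 µg/mL.
3. Prepare standards from about 2 to 100 µg/mL, and confirm that the response is linear.
4. Run both strengths in triplicate at 37 °C, sampling frequently during the first hour and correcting for withdrawn medium.
5. Compare the percentage curves. Modest differences are ordinary, since extra salt can alter water uptake.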